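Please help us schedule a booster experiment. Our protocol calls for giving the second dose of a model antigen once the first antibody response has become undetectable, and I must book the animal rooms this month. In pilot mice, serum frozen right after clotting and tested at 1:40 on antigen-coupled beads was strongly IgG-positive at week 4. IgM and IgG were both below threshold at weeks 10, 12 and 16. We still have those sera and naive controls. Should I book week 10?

A bead lights up only when the labelled secondary reaches bound antibody. Serum handled like yours carries working complement, which probably obstructs that contact and can make readings two to ten times too low. A waning response then looks finished although week 4 remains bright, so you could boost too soon. Diluting further helps plentiful IgG but is unlikely to expose traces of IgM.

Hold the booking until you have retested. Give neat aliquots of the pilot sera and about 25 naive sera a single 30-minute incubation at 56°C. Measure both isotypes from 1:20 to 1:160 in twofold steps, alongside unheated portions. Define positive as exceeding the naive mean by three standard deviations, using the matching isotype, treatment and dilution.

Success with this differs between laboratories, so confirm that heat widens the gap between late sera and controls. If so, score every week heated, most likely at 1:20. If not, use the unheated results. Book the first week from which both isotypes stay undetected, and extend the pilot if week 16 proves positive.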